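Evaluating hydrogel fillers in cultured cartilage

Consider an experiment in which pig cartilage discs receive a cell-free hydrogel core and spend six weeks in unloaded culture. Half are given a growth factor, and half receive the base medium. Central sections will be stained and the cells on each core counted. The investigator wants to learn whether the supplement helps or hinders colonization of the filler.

Such counts arise as cells leave living tissue and settle on the filler, over weeks in which the tissue itself may deteriorate. In cartilage explants, untreated controls can end up with both greater surface erosion and more implant cells, making the worse-preserved group look better at recruitment. Laboratories differ in their findings, so test for this in the material at hand.

Fix fresh discs for reference. With treatment concealed, give each section a cell count and a surface grade: 0 for smooth, 1 for loss of the thin outer layer, 2 for moderate superficial erosion and 3 for complete surface loss.

Compare these across several animals within each treatment and harvest. Counts that follow the grade, with cells trailing from the surface, make erosion a likely confound. Unrelated counts, or colonization beside intact surfaces, call for examining cut-edge outgrowth and direct effects of the supplement.

Tabulate both measures without adjustment, since correcting for erosion could conceal real inhibition. Rank the groups on counts alone only when their surfaces are equally intact.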